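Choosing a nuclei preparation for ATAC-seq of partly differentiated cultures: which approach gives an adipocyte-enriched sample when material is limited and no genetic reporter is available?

I would enrich intact cells by buoyancy, then extract nuclei, because lysis removes the lipid that distinguishes adipocytes. Partly differentiated cells often sink in ordinary medium, as do even large adipocytes in some cultures, so try a small density step.

Detach gently, mix the cells with isotonic iodixanol to about 1.03–1.04 g/mL, overlay with a little PBS and spin at 200–300 g for 10 minutes with the brake off. Collect the surface and interface cells. Check both these and the pellet with BODIPY and Hoechst in a pilot, lowering the density if undifferentiated cells carry over.

Lyse for about 3 minutes on ice in Omni-ATAC buffer, dilute with wash buffer and spin at 500 g for 10 minutes at 4°C. The nuclei now pellet. Remove the fat first, transfer the nuclei to a clean low-binding tube and count them. Aim for 50,000, although 5,000–10,000 can work with proportionally less transposase. Keep the nonfloating cells as a matched comparison, remembering that they may still include adipocytes.

If the adipocytes stay in the pellet, sort large, BODIPY-bright, high side scatter cells through a 130 µm nozzle at low pressure, accepting that you may lose many of the largest. Microfluidic size sorting is gentler, if available. If you cannot afford enrichment losses, or want the intermediate states, lyse directly in the dish and use single-nucleus ATAC-seq to identify adipocytes computationally.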